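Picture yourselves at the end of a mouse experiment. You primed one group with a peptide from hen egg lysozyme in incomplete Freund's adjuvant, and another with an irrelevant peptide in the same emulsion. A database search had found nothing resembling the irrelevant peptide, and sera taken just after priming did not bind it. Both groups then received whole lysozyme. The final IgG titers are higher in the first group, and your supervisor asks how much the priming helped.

You cannot tell her yet. Either the first group went up or the second went down, or both. An irrelevant peptide can cut the later antibody response to roughly a third, and neither your search nor your early bleed excludes that. For now, you may say only that the groups differ.

So you repeat the experiment, and this time some mice are primed with adjuvant and no peptide. If you remember one thing today, make it that group. Run it alongside both peptide groups, add buffer-primed mice to see what the adjuvant does, and try a second irrelevant peptide if you can. Everyone gets the same lysozyme course.

How many mice? Take sixteen times the variance of the log10 titers and divide by the square of the difference you seek. A standard deviation of 0.4 and a difference of 0.5 call for about eleven per group at 80% power, and more with multiple comparisons.

Now label the mean logs T for test, C for control and A for adjuvant only, and write T − C = (T − A) + (A − C). You see that your first experiment measured only the sum. Fit an ANOVA, put Tukey intervals on each contrast, and raise ten to each difference for the fold change. If T beats both A and C, priming helped. If T sits with A while C falls below, your control suppressed. If the intervals are broad, you still do not know.

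At the last bleed, look again for responses to the control peptide, which may have appeared by then, and compare that group's lysozyme-specific cytokines with the adjuvant-only group's. Assay antibodies to individual lysozyme peptides too, since binding to the priming peptide and its overlapping neighbors can rise while the total stays flat.

Only then ask about mechanism. Diverted immune resources are an unproven possibility. The evidence is too narrow to say how often suppression occurs, so measure it each time and never apply a stock correction.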